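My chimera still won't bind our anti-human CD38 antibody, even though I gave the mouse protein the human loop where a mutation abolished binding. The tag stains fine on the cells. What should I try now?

Most likely you have transferred only part of the epitope. A mutation that abolishes binding shows that the loop matters, but antibodies usually contact several segments, and mouse and human CD38 differ enough that neighboring contacts could easily be missing. On the human structure, mark the exposed residues within about 15 Å of your critical position that differ in mouse. Humanize that whole patch in one construct, and add each neighboring segment to your current chimera in a few others.

The next possibility is that the loop sits incorrectly on the mouse scaffold. Tag staining on intact cells shows surface delivery, but doesn't establish folding. Check with a conformation-sensitive anti-mouse CD38 antibody that binds away from the graft, or measure NADase activity. If these are impaired, move the junctions into conserved stretches and preserve the disulfide pairs. Local distortion can escape both checks, so consider including the human residues that pack beneath the loop.

Finally, the original mutation may have disrupted human CD38's fold, and the epitope may be elsewhere. Stain that mutant with a noncompeting, conformation-sensitive anti-human CD38 antibody. I'd do this first, since it needs no cloning. If both antibodies lose binding, be skeptical of the loop assignment.

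Alongside the new grafts, make the reciprocal swaps, putting individual mouse segments into human CD38. Those that lose binding while staying folded tell you what else to transfer. Run wild-type human, wild-type mouse and mock controls in CD38-negative cells, gate on matched tag levels, and titrate up to about 30 µg/mL, because a partial epitope may bind too weakly to show at your usual concentration.

If the larger patch still fails, start from human CD38 and replace progressively larger regions with mouse sequence, so you are working from something that binds. HDX-MS on the soluble ectodomain, or a Fab complex structure, is the fallback if the swaps remain ambiguous.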